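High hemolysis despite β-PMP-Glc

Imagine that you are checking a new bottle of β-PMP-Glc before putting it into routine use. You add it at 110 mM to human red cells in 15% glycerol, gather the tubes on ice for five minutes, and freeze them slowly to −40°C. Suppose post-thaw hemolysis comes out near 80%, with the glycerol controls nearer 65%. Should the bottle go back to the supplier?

Expect this result even from good material. At 110 mM, β-PMP-Glc loses its protective effect when samples are briefly held on ice or frozen directly after mixing. It needs 5–10 minutes at room temperature first, which brings hemolysis down to about half, versus roughly two thirds without the additive. Time the interval, because a 30-minute wait makes survival worse again. Keep the bottle and repeat the freeze, staggering the tubes so that each sample and its control stand for seven minutes at room temperature before cooling.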